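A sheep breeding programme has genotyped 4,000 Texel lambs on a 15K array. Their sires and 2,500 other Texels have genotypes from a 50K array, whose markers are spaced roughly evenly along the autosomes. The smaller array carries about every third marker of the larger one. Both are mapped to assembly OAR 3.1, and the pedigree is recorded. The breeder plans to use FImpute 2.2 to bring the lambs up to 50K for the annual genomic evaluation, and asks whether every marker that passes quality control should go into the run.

Every passing marker should go in. Regions sometimes have to be removed when the goal is whole-genome sequence, because a few megabases crowded with sequence variants but short of array markers can impute badly or make FImpute abort a chromosome. Here, however, the reference is an evenly spaced 50K array, and the lambs already have about every third marker. There is no mass of sequence variants to fill in, so the ordinary procedure applies. Cutting 70–74 Mb from chromosome 10, as one would for sequence imputation with this program and assembly, would only waste markers.

1. Apply the programme's usual filters for call rate and minor allele frequency, and drop markers without a unique autosomal position.

2. Confirm that both arrays use the same allele coding. A marker coded in opposite ways creates false mismatches between haplotypes.

3. Check each lamb against its recorded sire for opposing homozygous genotypes, and correct the pedigree where conflicts are excessive. FImpute uses family information, so wrong parents matter.

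4. Prepare the genotype, pedigree and map files, giving each marker its correct index on each array.

5. Run all 26 autosomes with all retained markers, and read the report for errors.

6. Measure accuracy by dividing the 50K animals into five groups. Withhold each group from the reference in turn, mask it to the 15K markers and impute it. Correlate the true and imputed genotypes at the masked markers, paying most attention to young animals whose relationship to the reference resembles that of the lambs.

7. If accuracy meets the programme's standard, pass the completed genotypes to the evaluation.

The factors most likely to limit accuracy in this job are the quality of the genotypes and how closely the lambs are related to the reference animals, so checking effort is best spent there.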